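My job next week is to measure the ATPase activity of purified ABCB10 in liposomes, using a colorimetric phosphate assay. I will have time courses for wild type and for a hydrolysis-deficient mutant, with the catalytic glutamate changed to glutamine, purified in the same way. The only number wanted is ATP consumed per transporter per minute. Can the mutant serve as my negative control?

A rushed calculation would credit all the phosphate to ABCB10, including whatever comes from contaminating ATPases and spontaneous ATP breakdown. I need a control for that background, so is there anything against this one?

I remember that the mutation can disappoint when it is meant to hold the nucleotide-binding domains together. Bovine MRP1, tethered in detergent at room temperature, comes apart after about half a minute whether or not it is mutated. If I wanted a lasting closed state, I would have to compare occupancy and dwell time for the mutant and for wild type with and without vanadate.

But my readout is phosphate. The control only needs to lack turnover, and a protein that barely hydrolyzes ATP does that job however often it opens.

So I will run equal amounts of both proteins under identical conditions, include a protein-free blank, and fit the linear part of each time course. I will subtract the mutant's slope from the wild type's and divide by the amount of transporter. The mutant stays as my negative control.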